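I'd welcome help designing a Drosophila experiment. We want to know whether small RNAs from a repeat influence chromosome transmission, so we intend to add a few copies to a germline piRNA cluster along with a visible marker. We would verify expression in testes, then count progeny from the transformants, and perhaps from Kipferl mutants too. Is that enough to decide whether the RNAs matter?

Add one step, which is to remove the marker before judging the phenotype. Responder repeats in cluster 38C1 weaken SD-Mad drive, but a neighboring 3xP3-DsRed cassette hides that effect while the allele still passes the sequencing check. Your design could return the same false negative. It isn't yet clear how widely other markers and clusters share the problem, so begin with excision and keep the original line for comparison.

1. Build the marker between loxP sites and remove it with Cre, keeping two or three independent lines.
2. Show by PCR that each has lost the marker and kept the repeats.
3. In a uniform background, score these lines, the original, a Cre-exposed parental chromosome and a markerless empty insertion. The last two reveal effects of the crosses and of interrupting the cluster.
4. If a driver is involved, test several haplotypes, since they can respond differently.
5. Treat Kipferl loss, which affects multiple repeats, as supporting evidence only after replicated sequencing finds more of your small RNAs in testes of the males' exact genotype.

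Decide from the excised lines, limiting any negative claim to the dose and genotypes you scored.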